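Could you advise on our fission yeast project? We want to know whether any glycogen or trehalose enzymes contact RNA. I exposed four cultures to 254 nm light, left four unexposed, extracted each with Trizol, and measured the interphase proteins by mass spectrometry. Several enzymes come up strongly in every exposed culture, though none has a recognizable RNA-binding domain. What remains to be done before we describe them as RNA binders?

The natural first move is to test exposed against unexposed samples and accept the significant hits. However, an interphase containing crosslinked complexes also collects more free protein. Your controls therefore understate the background, and an enzyme can be enriched in every replicate without touching RNA. For now, call these UV-enriched candidates.

Repeat the experiment in a strain suitable for SILAC. Irradiate one isotope-labeled population and mix it equally with the unirradiated one before extraction, so both contribute free protein alike. From the irradiated (CL) and unirradiated (nCL) intensities, calculate the bound-to-free ratio, (CL − nCL)/(2 × nCL). Favor abundant enzymes, and distrust ratios below 1.

Then immunoblot equal aliquots of recovered complexes with and without RNase, before any protease treatment. Attached RNA slows migration, so claim binding only if RNase strengthens the band at the enzyme's normal mass. An unchanged band leaves the question open.

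This approach rests mainly on work in human cells, so check it in yeast using a known binder, a nonbinder, and unirradiated material.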